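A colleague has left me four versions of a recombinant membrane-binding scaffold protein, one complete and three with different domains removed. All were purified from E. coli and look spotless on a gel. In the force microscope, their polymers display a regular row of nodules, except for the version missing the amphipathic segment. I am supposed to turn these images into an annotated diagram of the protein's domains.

Most people would first match the missing nodules to the missing segment. Yet removing a segment also removes its cargo, and bacterial lipid can apparently stay attached through detergent, salt and columns, repeating wherever its binding site repeats. My images cannot settle which I am seeing.

I'll therefore make chloroform–methanol extracts of all four versions, plus buffer alone, and have them checked for phospholipids and detergent by mass spectrometry. Any positive batch gets a CHAPS wash, dialysis, an integrity check and fresh imaging. I'll draw nodules as protein only given sensitive negative assays and a steady, domain-sized volume.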